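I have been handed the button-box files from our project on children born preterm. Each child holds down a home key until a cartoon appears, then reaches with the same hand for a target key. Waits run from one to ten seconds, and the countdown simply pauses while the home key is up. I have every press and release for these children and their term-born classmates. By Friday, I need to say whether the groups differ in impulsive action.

The usual score is early target presses, but that misses every reach a child starts and abandons. Those can be several times more common and may carry a difference that presses miss. So I will sort pre-cue releases into quick returns to the home key and completed target presses, removing switch bounce blind to group. Both become main outcomes, expressed per trial and compared separately at short and long waits, since easy trials can dilute an effect. The supporting evidence comes from rats, so I should check on video that these releases look like cancelled reaches.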